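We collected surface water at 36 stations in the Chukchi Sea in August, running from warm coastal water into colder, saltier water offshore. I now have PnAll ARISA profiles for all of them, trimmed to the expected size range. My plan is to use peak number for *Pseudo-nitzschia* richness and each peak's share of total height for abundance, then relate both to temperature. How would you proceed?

Identify the peaks before counting them. PnAll also amplifies *Fragilariopsis oceanica*, whose common 190 bp product survives your trimming. It favors cold, salty water, so it could raise apparent richness and depress every true share offshore, imitating a temperature effect.

Calibrate your sizes, then count only species whose peaks match sequence-confirmed *Pseudo-nitzschia*. Divide each by the summed height of those peaks alone. Report 190 bp and unidentified peaks separately, as the latter may represent other polar genera. Finally, add the unidentified peaks back and sequence any that change your temperature relationship.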